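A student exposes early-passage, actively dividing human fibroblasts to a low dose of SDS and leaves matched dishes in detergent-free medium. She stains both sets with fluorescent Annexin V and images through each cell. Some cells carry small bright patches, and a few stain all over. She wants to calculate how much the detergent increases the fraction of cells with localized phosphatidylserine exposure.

Observed patches are the sum of background and induced exposure. In budding yeast, bud scars supply a large background that can mask new patches in a per-cell count, so scars must be identified with Calcofluor white and excluded. These cells are human fibroblasts, so the scar term is zero. They are also young, making senescence-associated spots unlikely to matter.

The ordinary calculation therefore holds. Tally uniformly stained or lysed cells separately, compute 100 × (cells with any patch) / (all cells scored), and subtract the control percentage from the treated percentage.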